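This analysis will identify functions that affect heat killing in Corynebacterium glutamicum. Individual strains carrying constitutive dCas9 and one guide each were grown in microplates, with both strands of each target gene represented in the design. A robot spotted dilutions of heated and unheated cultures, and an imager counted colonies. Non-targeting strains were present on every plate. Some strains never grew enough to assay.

We will calculate log2(heated/unheated) from dilution-corrected counts and subtract the non-targeting mean, keeping strands separate. Where an essential gene's coding-strand strains failed to grow, its template-strand strains will supply a labeled partial-knockdown score. Their mild repression permits growth yet can affect dosage-sensitive genes, so excluding them would hide ribosomal phenotypes.

We will plot these scores by function, predicting better survival across ribosomal genes and treating flat results as unresolved. That prediction rests on antibiotic evidence from one species, so we will check it under heat with titrated inducible knockdowns.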